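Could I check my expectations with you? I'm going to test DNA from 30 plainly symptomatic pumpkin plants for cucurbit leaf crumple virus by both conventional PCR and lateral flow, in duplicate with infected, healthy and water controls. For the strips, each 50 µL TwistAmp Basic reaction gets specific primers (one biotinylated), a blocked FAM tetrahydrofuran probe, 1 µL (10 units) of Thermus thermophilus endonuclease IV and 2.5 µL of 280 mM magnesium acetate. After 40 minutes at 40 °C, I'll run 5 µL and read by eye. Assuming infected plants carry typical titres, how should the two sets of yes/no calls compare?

The viral DNA starts out abundant in symptomatic leaves. Extraction leaves some behind, but both tests draw on the same preparation, and typical titres should remain orders of magnitude above either detection limit. Recombinase amplification, started by the standard 14 mM magnesium, then converts the target into biotinylated product.

That product becomes visible only if the bound probe is cut at its tetrahydrofuran site, loses its block and is extended. Tth endonuclease IV prefers temperatures around 65 °C, so slow cutting at 40 °C could leave product without FAM. However, ten units have 40 minutes to act on roughly a few picomoles of probe, and a visible line needs only a small fraction converted. Activity would have to be almost abolished to change a call, and partial slowing is much more likely.

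A tenth of the reaction then reaches the strip in running buffer. Unused probe passes the test line and spare biotinylated primer takes some binding sites, but ample doubly labelled product should be captured.

The two sets of calls should therefore agree for all or nearly all 30 plants, with infected controls positive and healthy and water controls negative. Any plant whose symptoms have another cause should be negative by both.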